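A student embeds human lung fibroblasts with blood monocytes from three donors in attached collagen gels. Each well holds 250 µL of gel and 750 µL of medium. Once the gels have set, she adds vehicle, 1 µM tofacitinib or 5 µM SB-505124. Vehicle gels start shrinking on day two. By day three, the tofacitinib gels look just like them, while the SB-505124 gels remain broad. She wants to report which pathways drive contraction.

**Question 1. Can she conclude that TGF-β matters and JAK does not?**

Only the first claim has support. An initial dose cannot be assumed to cover later signaling. Tofacitinib that does nothing at 0 h can largely stop contraction when first given at 24 h. SB-505124 works early and fails late, so its success does not validate her JAK schedule.

**Question 2. What should she do next?**

She should repeat the experiment with additional triplicates kept drug-free for a day. At 24 h, having checked that contraction has not begun, she adds 10 µL of 100 µM tofacitinib to their existing medium and gives the others vehicle. She then compares percent area lost at 72 h with vehicle, using paired donor means. Support for exactly 24 h is slim, so another negative calls for checking phospho-STAT3 suppression and trying neighboring times.

**Question 3. Could she simply dose on both days?**

That makes a useful extra arm, but cannot replace delayed dosing. Why early treatment fails is unknown. If two doses work, fading activity is plausible. If only the delayed dose works, early exposure is implicated.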